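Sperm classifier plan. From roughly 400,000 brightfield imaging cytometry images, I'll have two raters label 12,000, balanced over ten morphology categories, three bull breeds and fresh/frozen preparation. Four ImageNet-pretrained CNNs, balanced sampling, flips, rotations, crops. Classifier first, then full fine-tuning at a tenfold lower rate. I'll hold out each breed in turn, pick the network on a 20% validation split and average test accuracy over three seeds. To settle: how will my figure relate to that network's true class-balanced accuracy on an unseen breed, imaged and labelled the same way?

Each fold holds out about 4,000 images, or 400 per category. The other two breeds supply 8,000, split into 6,400 for training and 1,600 for validation. The held-out breed plays no part in fitting or choosing the network, so picking the best of four does not inflate its test score. Because the test set is balanced, its ordinary accuracy is also class-balanced accuracy.

Is 12,000 labelled images out of 400,000 too few? About 640 training images per category is a reasonable amount for fine-tuning a pretrained CNN. More labels might raise accuracy or change which network wins, but the question is how well this network performs as trained, and the precision of that estimate depends on the test set. At 80–90% accuracy, 4,000 images give a standard error of roughly 0.5–0.6 percentage points, somewhat more if errors cluster by bull. Closely matched networks could swap places on validation, but whichever is chosen still gets a fair test. Averaging three seeds reduces training noise, so the size of the labelled set does not undermine the estimate.

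Imaging and labelling are the same in the test and the intended use, and reporting the three folds alongside their mean will show how much breed matters.

My figure should be an approximately unbiased estimate of the network's class-balanced accuracy on an unseen breed, with sampling uncertainty of roughly one to two percentage points for each breed tested.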